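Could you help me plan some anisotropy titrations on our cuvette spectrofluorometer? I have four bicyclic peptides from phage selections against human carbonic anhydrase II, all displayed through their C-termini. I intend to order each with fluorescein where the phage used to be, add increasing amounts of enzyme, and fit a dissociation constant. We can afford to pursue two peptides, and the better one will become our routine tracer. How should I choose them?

Choose the peptides without their dyes, and choose the dye position afterwards. Your titration measures the whole conjugate, and an end that tolerates a phage may still be a poor place for fluorescein. A bicyclic peptide can look at least a hundredfold weaker labelled at its phage-fused C-terminus than at its N-terminus. That is known for just one peptide, which binds E. coli penicillin binding protein 3, so I can't give you the odds for yours. Using a cuvette offers no protection, since anisotropy and polarisation express the same measurement.

1. Order all four peptides unlabelled and measure them by surface plasmon resonance (SPR), as you have no established tracer for a competition assay.

2. Check that the reference-subtracted curves fit well and that independent repeats agree closely enough to separate the peptides. Select your two from these values.

3. Have the best peptide made in two forms, one with N-terminal fluorescein and one with C-terminal fluorescein. That extra synthesis lets you pick the better tracer without having to explain any difference.

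4. Titrate both with the same enzyme stock, buffer, temperature and instrument settings. Keep the tracer concentration below the expected dissociation constant if the signal allows, and otherwise use a fit that accounts for depletion of free enzyme. Let each addition equilibrate and correct for dilution.

5. Compare each fitted constant with the unlabelled value. Expect modest differences between methods, especially if buffer or temperature differs. You are looking for a large gap, such as micromolar against nanomolar.

If the C-terminal conjugate agrees with the unlabelled peptide, your original design is sound. If only the N-terminal conjugate agrees, use that. If both look much weaker, keep the peptide and redesign the label. Reject a hit for poor affinity only when it is also weak without a dye.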